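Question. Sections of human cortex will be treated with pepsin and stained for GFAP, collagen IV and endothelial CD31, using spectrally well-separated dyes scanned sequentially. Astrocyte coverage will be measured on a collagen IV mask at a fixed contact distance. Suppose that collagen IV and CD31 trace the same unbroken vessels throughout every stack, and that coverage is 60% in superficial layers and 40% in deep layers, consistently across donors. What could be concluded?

Model answer. Bleed-through is the obvious concern when signals lie so close together, but sequential scanning of well-separated dyes deals with it.

A subtler issue is that the reference marker sits underneath the covering being scored. Where a covering keeps a probe out, the most heavily covered objects drop from view. This may explain why GFAP-rich segments in perfusion-fixed adult rat brain often lack collagen IV staining despite pepsin, so that a collagen mask underestimates coverage.

That error requires stretches of vessel to be missing from the mask. Here an independent endothelial marker traces the same vessels, and neither label is interrupted, so the wrapped stretches are being counted. The collagen IV mask can be used as it stands, and the conclusion is that GFAP-positive processes cover more of the vessel surface in the superficial layers.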